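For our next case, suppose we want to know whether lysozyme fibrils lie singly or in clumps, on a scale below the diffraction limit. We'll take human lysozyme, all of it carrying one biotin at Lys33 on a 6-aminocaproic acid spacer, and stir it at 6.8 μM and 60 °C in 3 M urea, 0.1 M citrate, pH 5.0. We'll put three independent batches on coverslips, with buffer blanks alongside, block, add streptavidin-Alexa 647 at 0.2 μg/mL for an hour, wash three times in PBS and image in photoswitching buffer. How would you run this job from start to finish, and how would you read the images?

Let's start with whether packing could bury the biotin. Lys33 may lie near the fibril core, but the spacer adds reach, and every subunit carries a tag. With subunits stacked about half a nanometre apart, a few percent accessible would roughly suffice to trace a fibril, so invisibility is unlikely.

Could tetravalent streptavidin create clumps? In suspension it could, but we add it to attached, washed fibrils, which have little freedom to gather. Leftover biotinylated monomer matters more, because cationic lysozyme sticks to glass. It should give scattered spots that buffer blanks miss, so we include an unaggregated sample.

We therefore follow aggregation to its plateau with thioflavin T on aliquots, then adsorb each batch at two dilutions without pelleting or drying. We rinse, block with biotin-free BSA, and label and wash as planned. We collect thousands of frames in fresh switching buffer, correct drift and merge repeated blinks.

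This should work. Single fibrils will appear as uniform lines roughly 30–50 nm wide, broadened by labelling and localisation error. Clumps will be wider, splayed or tangled, and will persist on dilution while chance crossings decline. After stirring, we expect many clumps, though tightly paired fibrils may look single.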